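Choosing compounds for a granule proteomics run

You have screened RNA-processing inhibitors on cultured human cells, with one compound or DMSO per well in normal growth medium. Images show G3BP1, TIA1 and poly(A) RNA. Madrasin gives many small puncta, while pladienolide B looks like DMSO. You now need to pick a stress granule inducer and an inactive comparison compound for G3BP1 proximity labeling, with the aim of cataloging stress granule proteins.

No well received a stressor. With DMSO already near zero, a strong suppressor looks inactive, and any compound that clusters G3BP1 looks like an inducer. You could end up cataloging a different assembly against a control that blocks granule formation. Settle both assignments before labeling.

1. Identify the puncta, with arsenite granules as the positive control. Co-stain G3BP1 with eIF3b, eIF4B and RPS6, and score each by line profile. Separately, test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and measure phosphorylated over total eIF2α. Expect madrasin puncta to lack all three markers, resist both drugs and form without extra phosphorylation. Judge the tests together, since noncanonical granules can lack eIF3 or bypass eIF2α.

2. Repeat the screen with and without arsenite (0.25 mM, final 30 min). This step can reverse your conclusion. Expect 0.5 μM pladienolide B to shrink granules by 6 h and nearly eliminate them by 24 h. Record positive cells and granule area at several times, nesting areas within experiments.

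3. Confirm suppression with isoginkgetin (100 μM, 4 h), SF3B1 knockdown and a second stressor such as thapsigargin.

4. Test the likely cause, which is depletion of cytoplasmic mRNA. Check that arsenite still raises eIF2α phosphorylation, that cytoplasmic FISH signal falls and that washout restores assembly. Use ethynyluridine labeling to detect a transcription block, which also suppresses granules. Try rescue with transfected mRNA, including transfected wells without arsenite, because mRNA alone can induce granules.

For the catalog, use a verified inducer such as arsenite against its own vehicle. Keep any madrasin samples separate under the name "stress-like granules", and do not attribute those puncta to splicing inhibition, since that link is unproven. These expectations rest mostly on one human cancer line, so titrate doses and times before booking the mass spectrometer.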